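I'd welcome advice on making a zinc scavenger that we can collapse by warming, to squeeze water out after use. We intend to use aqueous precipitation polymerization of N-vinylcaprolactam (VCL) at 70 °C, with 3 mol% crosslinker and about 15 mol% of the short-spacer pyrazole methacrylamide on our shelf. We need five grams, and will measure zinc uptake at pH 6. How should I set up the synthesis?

Your material needs two building blocks in the same particle, and one is consumed much sooner than the other. People often expect layers from that arrangement. But the first chains also set the conditions for further growth, and those conditions may keep the second block from joining at all.

In your case, the zinc-binding methacrylamide goes first. With everything charged together at 15 mol%, you can get uniform spheres containing virtually no VCL, probably because pyrazoles tight against the backbone make the chains too hydrophobic. They might pass your uptake test, yet warming would not shrink them.

If you can obtain a long-spacer pyrazole methacrylate, use it, since these match their feed at 5–15 mol%. Whether the spacer or the polymerizable group deserves the credit is unsettled. To use your present stock, start with a small run at lower loading, initiate VCL and crosslinker alone, and add the comonomer about three minutes later. The product will still be richer in comonomer than the feed, so measure a weighed, dialyzed, dried sample by proton NMR against benzyl benzoate, and adjust the timing accordingly. Scale up when VCL is present and the particles are clearly smaller at 50 °C than at 20 °C.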